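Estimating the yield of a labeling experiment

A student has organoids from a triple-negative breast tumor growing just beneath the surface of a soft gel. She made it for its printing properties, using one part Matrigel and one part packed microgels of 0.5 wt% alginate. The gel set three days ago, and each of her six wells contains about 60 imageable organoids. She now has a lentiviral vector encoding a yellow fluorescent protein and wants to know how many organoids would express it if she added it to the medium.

A tempting answer is almost none. Set Matrigel blocks nearly all lentiviral labeling, it surrounds every microgel, and conventional alginate has a fine mesh. Yet this argument is wrong by more than a factor of ten. The 1:1 composite gives the vector far better access, and a reasonable expectation is 80–90% positive organoids. Why it does so remains unsettled.

Expected yield is wells multiplied by imageable organoids per well multiplied by positive fraction. For this student, 6 × 60 × 0.8 gives about 290, so she has good reason to label the cultures where they are.

Because experience extends to only one reporter and one organoid type, she should first use spare cultures to choose dose and exposure time. Her controls should be pure Matrigel, organoids transduced in suspension, and wells without vector. After a few days, she should count positives at each depth and revise the estimate.

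She should also count yellow cells within those organoids. If uniform expression proves necessary, she must transduce in suspension and select before embedding.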